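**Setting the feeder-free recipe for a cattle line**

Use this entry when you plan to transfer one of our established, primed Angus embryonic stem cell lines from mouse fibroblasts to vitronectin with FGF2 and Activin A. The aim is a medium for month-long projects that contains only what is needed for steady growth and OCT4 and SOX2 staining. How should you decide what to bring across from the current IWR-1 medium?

People usually copy every essential supplement, but requirements can change. IWR-1, necessary on feeders, can be dispensable here for four to five passages.

1. Adapt cells with 2.5 µM IWR-1, so that withdrawal is a separate change.
2. Grow them with and without it for five passages, because results differ from lab to lab.
3. Run the same pair with 3 µM CHIR99021. Marker loss only without IWR-1 confirms WNT responsiveness and a working inhibitor.
4. Keep IWR-1 if withdrawal alone reduces growth or either marker. Otherwise, omit it for the period tested.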